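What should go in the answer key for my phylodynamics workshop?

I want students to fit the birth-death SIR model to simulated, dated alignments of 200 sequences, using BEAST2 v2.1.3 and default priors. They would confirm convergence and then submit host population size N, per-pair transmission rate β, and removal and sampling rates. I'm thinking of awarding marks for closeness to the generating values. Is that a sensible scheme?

Best answer: Your alignments come from simulating an epidemic, sampling its transmission tree and evolving sequences along the branches. Early growth in that epidemic reflects βN, which makes the two factors hard to separate. That likely contributes to a problem for your marking: on idealized simulations, this version with default priors converges on about five times the true N and typically a tenth of the true β. Careful students could lose marks.

Different labs get different results, so fit several of your alignments on the classroom installation beforehand and compare the estimates with the generating values. Don't teach five and ten as correction factors.

Teach approximate Bayesian computation with a tree-shape kernel as the default for N and β. It favors parameters whose simulated trees resemble the rooted, time-scaled maximum-likelihood tree, averaging normalized kernel scores over ten pruned, ladderized, rescaled trees per step. It is slow, so precompute the run.

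Award marks for comparing estimates with the truth, taking removal and sampling from BEAST2, and quoting tree-shape intervals for N and β.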